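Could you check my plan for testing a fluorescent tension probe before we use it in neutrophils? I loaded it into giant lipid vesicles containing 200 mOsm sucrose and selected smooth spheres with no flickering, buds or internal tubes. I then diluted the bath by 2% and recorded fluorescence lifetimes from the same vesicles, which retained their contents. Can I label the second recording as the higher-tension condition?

Data like these arise as water enters a vesicle and pushes its membrane outward. In leukocytes, surface folds can supply the extra area at almost constant tension, although reports are mixed and each cell type needs checking. Your vesicles began as taut spheres without buds or tubes, so they have no comparable reserve. Swelling must stretch their bilayers.

Go ahead and label the diluted condition as higher tension, comparing each vesicle with its own baseline. Keep excluding leaky vesicles, because bilayers rupture and relax after stretching by only a few percent.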